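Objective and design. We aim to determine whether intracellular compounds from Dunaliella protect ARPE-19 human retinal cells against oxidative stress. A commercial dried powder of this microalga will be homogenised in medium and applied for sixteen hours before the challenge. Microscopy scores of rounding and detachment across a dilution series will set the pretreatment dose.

The powder would enter the homogeniser unwashed. With Chlorella and Spirulina on IPEC-J2 pig gut cells, for exposures up to eight hours, omitting a wash lowers the tolerated dose by around one to three orders of magnitude. Haematococcus shows little difference. Whether Dunaliella on retinal cells follows either pattern is an open question, but a similar penalty could push dosing below the protective range.

We will therefore halve a 10% w/v suspension in isotonic medium. One half will receive two washes by gentle centrifugation and be returned to volume before both are extracted identically. Extracts, retained washes and medium alone will share a sixteen-hour plate. Doses will span 1% to 0.0001% original powder in tenfold steps, with finer spacing near each limit.

Both limits will be reported. An improvement that disappears after matching extracts for pigment, with medium background subtracted, will be classed as material loss. Washed extract will be adopted if the improvement persists, higher doses are needed and protective activity is confirmed. Otherwise we will use unwashed extract. Pretreatment will proceed at half the relevant limit, with cell health verified before challenge.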